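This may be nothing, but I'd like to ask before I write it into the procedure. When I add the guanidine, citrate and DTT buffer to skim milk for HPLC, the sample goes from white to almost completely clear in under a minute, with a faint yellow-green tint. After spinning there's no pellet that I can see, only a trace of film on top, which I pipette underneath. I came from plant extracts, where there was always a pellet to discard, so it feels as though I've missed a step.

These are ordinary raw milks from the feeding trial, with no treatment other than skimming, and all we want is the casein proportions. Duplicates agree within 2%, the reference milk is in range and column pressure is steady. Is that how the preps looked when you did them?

That is exactly how the prep should look, and you haven't missed a step. Skim milk is white because casein micelles scatter light. Citrate binds the calcium holding them together, guanidine unfolds the proteins and DTT breaks the disulfide bonds, so everything dissolves. The yellow-green tint is riboflavin, and the film is residual fat, which you're right to pipette beneath. Unlike plant extracts, milk has no cell wall debris to pellet.

Your duplicates, reference milk and steady pressure all support keeping the method as it is. Just keep the full incubation time, because clearing doesn't show that reduction is complete.

For the procedure, you could write: "The sample clears within about a minute and may appear faintly yellow-green. No pellet is expected after centrifugation. Withdraw the solution from beneath any surface fat film."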